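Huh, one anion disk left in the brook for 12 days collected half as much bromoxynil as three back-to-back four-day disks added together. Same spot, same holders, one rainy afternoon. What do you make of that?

Most likely the 12-day disk stopped taking up bromoxynil at its initial rate. With steady uptake and no losses, the totals should match, rain included. I'd consider these causes, in order:

1. The disk was approaching equilibrium, while the short series started fresh three times. Some acidic herbicides get halfway there in about six days even behind a membrane, and sooner without one. Check bromoxynil by calibrating over the actual deployment length.
2. Silt or biofilm slowed uptake, especially if the rain came late, when a fresh disk would have caught the pulse better. A dirty face supports this, and mounting it vertically or face down reduces silting.
3. The disk deteriorated, if it was bare. Empore anion disks can start breaking up after about a week in fast water, making them hard to process. Look for damage, and beyond four days add a polyethersulfone membrane and recalibrate.
4. Bromoxynil was collected and then lost, through desorption, displacement by other anions or breakdown. This fits best if the rain came early. It is light-sensitive, so shade the holder.
5. The dirtier extract gave poorer recovery or more signal suppression. Spike an aliquot and re-elute the disk if you still have it, then dilute or strengthen the elution as needed.

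Look first at which short disk caught the rain, and at any other compounds measured. A shortfall across the board suggests slower uptake or damage, while bromoxynil alone suggests early equilibration, loss or suppression.

One disk could also just be an outlier, so repeat in triplicate, adding preloaded disks with labelled bromoxynil to measure loss if you can. Meanwhile, I'd trust the four-day series more and keep deployments short.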